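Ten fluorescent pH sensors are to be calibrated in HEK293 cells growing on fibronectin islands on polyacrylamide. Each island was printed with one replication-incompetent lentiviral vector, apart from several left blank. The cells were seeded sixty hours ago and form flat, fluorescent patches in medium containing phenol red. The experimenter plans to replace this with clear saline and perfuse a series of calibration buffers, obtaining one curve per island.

The usual approach is to wash and replace the liquid freely, and its flaw on printed arrays is that rinsing around seeding can mix constructs between islands. Whether that matters here follows from how the signal arises.

An island's fluorescence is the sum of its cells' signals. Each cell expresses the vector it picked up, normally where it landed. A mixed curve therefore requires vector or cells to have moved. At seeding, a rinse may dislodge freshly printed vector or weakly attached cells, although that explanation is untested.

These cells were seeded sixty hours ago. They are attached and already expressing, and have not formed the easily detached mounds expected by day four. Established arrays like this tolerate medium exchange and perfusion, so the plan should go ahead.

Replace the medium with saline, perfuse the buffers, and record today. As usual, check the blank islands and down-weight pixels whose time course disagrees with their island's. Then average each island and plot its steady fluorescence against pH.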